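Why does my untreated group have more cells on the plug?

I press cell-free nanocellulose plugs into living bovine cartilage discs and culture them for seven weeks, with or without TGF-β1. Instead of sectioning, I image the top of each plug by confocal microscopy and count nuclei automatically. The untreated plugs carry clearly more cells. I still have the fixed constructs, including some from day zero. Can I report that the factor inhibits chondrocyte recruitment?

Best answer: Look at the surrounding cartilage first. Over weeks in culture, it can shed its surface layer, apparently freeing chondrocytes that spread onto the plug. A factor that protects the surface can therefore lower your count, and images of the plug alone cannot reveal this.

Cut vertical sections through plug and articular surface together, using the day-zero constructs to judge preparation damage. Grade the whole surface blind: 0 for smooth, 1 for loss of the thin lamina splendens, 2 for moderate superficial erosion, and 3 for complete surface loss. Count plug cells in those same sections. Summarize each explant once, then compare treatments both overall and at similar grades.

Fewer cells beside smoother cartilage suggests protection and leaves attraction possible. More cells with equal or less erosion better supports recruitment, although division could contribute. If the grades barely overlap, you cannot separate attraction from release.

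The link is only an association, labs report mixed results, and matching by grade is unvalidated. Plot count against erosion across several of your own animals before relying on it.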